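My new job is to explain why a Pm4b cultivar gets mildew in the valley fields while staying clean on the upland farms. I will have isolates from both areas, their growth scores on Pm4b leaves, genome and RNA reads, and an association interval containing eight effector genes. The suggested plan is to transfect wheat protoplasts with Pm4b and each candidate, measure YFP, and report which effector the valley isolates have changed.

That plan assumes the interval encodes something Pm4b recognises. But AvrPm4, the recognised effector, is largely conserved, and natural virulence maps mainly to the suppressor SvrPm4. Since SvrPm4 causes no death with Pm4b alone, I could get eight negatives with the answer sitting on the plate.

First I will check AvrPm4's position, sequence and expression in a few virulent and avirulent isolates. If its variation follows the growth scores, I will begin pairwise. If it is outside my interval, intact and expressed in both groups, I need suppression wells from the outset.

Second, I need dependable death to rescue. Nicotiana benthamiana is no shortcut, because Pm4 with AvrPm4 does not kill its leaves. In wheat protoplasts I will use 0.5 pmol of plasmid for each of the two Pm4b isoforms, 3 pmol of AvrPm4 and 3 pmol of YFP. Transient Pm4b-V2 is partly autoactive, so the signal must fall clearly below a receptor-only control.

Third, and most important, I will clone all eight candidates from both a virulent and an avirulent isolate. Each allele goes in with receptor alone and with receptor plus AvrPm4, with GUS plasmid evening out the DNA. I am looking for a virulent allele that keeps YFP above the receptor-plus-AvrPm4 level while its counterpart does not. No candidate gets discarded for failing to kill.

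Fourth, I will include SvrPm4 from GBR_JIW2, which reduces death, and from CHE_96224, which does not. That result belongs to cells stably overexpressing Pm4b, so if I cannot reproduce it transiently, I will switch to such a line. A different valley variant would have to earn its own result.

Finally, I will compare genotypes with the growth scores, remembering that the case for SvrPm4 acting during infection comes from association and linkage. If the virulent valley isolates share an allele that rescues, I will report suppression as the best-supported explanation.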